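A hasty observer, seeing inactive Parkin gather on damaged mitochondria, would conclude that this enzyme needs no catalysis to get there. Normally it does. Fusion to a self-associating tag restores the mutant's accumulation, probably because molecules arrive in groups and hold on more firmly.

Likewise, an overproduced mutant kinase can collect at the tips of cilia when joined to green fluorescent protein, suggesting faulty transport. A different tag abolishes the effect, possibly because the green protein clusters when concentrated. Each apparent property belongs to a particular fusion.

**Exercise**

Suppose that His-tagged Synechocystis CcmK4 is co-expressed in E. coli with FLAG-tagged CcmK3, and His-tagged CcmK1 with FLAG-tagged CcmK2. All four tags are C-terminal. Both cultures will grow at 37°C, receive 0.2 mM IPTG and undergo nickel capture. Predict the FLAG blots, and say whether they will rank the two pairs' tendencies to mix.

**Solution**

The comparison assumes that identical labelling has identical consequences, but a label's effect depends on its carrier. The subunits take the place of Parkin and the kinase, and the FLAG band replaces visible accumulation. The match is incomplete, because those tags added a signal, whereas these take some away.

Expect clear association for CcmK1 and CcmK2, which tolerate this design, and a weak band for CcmK3 with CcmK4. The latter pair does mix less efficiently, but these blots would exaggerate the gap. C-terminally tagged CcmK4 runs as several bands, suggesting proteolysis, and same-end tagging carries an unexplained penalty.

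Change the position of the tag on CcmK4, placing His at its N-terminus while CcmK3 retains C-terminal FLAG. Check bait recovery, and judge each pair against its own control, in which His- and FLAG-tagged copies of the bait are co-expressed.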